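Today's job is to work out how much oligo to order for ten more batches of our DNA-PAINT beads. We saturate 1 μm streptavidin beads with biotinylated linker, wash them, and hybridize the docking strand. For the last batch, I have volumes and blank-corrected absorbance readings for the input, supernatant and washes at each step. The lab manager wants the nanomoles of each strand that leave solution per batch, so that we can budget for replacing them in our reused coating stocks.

This preparation makes me pause, because it can offer imagers about a thousand times fewer sites than its nominal capacity. If someone needed a blink rate or an input for an imager binding model, I would count single events across whole beads and convert them to sites by simulation.

The manager, though, is asking how much DNA leaves the stocks. A strand costs the same whether or not an imager ever reaches it. Accessibility does not enter the question, and counting blinks would not measure total loading anyway. The ordinary mass balance is the right tool.

For each strand, I will convert absorbance at 260 nm to concentration with its extinction coefficient and the path length, then multiply by volume. Input minus supernatant minus washes gives the amount retained. Since we discard the washes, the amount to replace is input minus recovered supernatant.

I will confirm that the readings are in the linear range and that the differences exceed pipetting error. Then I will multiply by ten, add a handling margin, and send the order.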